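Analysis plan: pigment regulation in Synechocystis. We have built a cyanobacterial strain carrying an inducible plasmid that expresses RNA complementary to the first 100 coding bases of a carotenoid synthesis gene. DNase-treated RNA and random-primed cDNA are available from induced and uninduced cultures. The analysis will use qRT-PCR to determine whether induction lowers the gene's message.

The primary amplicon will straddle the antisense boundary, with its forward primer near +20 and its reverse near +180. Downstream amplicons alone could give a false negative, because RNA can be lost at the paired site while the remainder survives. A wholly internal pair would amplify the antisense and plasmid, both of which lack our reverse primer's site. We will report the fraction remaining as 2^(−ΔΔCt), comparing reference-normalized induced and uninduced samples. Evidence for local loss is limited and mixed, so we will check for it with a separately reported downstream amplicon.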